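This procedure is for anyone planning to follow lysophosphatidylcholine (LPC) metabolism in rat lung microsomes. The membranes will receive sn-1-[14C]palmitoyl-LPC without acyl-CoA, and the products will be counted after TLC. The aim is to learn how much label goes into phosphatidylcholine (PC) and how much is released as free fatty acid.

1. Measure the membranes' LPC before choosing a dose. With oleoyl-LPC in safflower seed microsomes, a matched dose yields mainly PC, while sparse evidence suggests that a large excess can yield mainly fatty acid. For lung and palmitoyl-LPC, this is only a risk to test.
2. Compare your usual dose with 1 and 10 times the pool at constant protein, or with 10 and 100 nmol/mg if the pool is unknown. One dose cannot reveal a shift.
3. Include a heated-membrane blank for background, and stop while LPC remains so that depletion does not distort the comparison.
4. Resolve diacylglycerol, a probable product of new PC, and report totals with and without it. It may carry little label with this saturated substrate, and can be dropped if negligible.
5. Confirm substantial sn-2 label with phospholipase A2 before claiming transacylation, since residual acyl-CoA leaves label mostly at sn-1.
6. Keep the usual dose if the split is stable. Otherwise, assay near the pool and report the dose dependence.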